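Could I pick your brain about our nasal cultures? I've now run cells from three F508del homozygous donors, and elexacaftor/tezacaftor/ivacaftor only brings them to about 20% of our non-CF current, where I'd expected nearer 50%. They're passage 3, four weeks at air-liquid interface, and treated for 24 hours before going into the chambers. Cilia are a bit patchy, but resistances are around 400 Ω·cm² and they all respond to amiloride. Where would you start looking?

I'd start with differentiation, since patchy cilia suggest cultures that may express little CFTR despite good resistance. Compare ciliation with your non-CF controls, and if it's poorer, try passage 1 or 2 in PneumaCult-ALI.

Before regrowing anything, check that your baths contain phosphate and apical sodium, because corrected F508del currents can fall without phosphate while non-CF currents hold, and its uptake needs sodium. If it's missing, compare sister inserts with and without about 3.6 mM phosphate, matching potassium, chloride and pH.

Then try 48 hours of 3 µM each of elexacaftor and tezacaftor on sister inserts, adding 1 µM ivacaftor only after forskolin, since chronic exposure can reduce rescue. Compare CFTRinh-172-sensitive currents and blot those inserts afterwards. Strong band C points to recording conditions, and weak band C to the cultures or dosing. If neither change helps, run a known responsive donor with fresh drugs, as donors vary considerably.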